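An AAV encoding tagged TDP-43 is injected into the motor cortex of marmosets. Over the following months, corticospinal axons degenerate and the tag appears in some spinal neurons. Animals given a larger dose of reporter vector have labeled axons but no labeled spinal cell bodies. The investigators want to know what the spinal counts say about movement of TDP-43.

Let P count cells that only received protein, and V count cells transduced by vector from dying terminals. The observed count is P + V.

V requires both vector and degeneration. Reporter alone causes no degeneration, so it predicts V = 0 at any dose and cannot favor P. With TDP-43, V remains a leading explanation, possibly for every cell.

The control must therefore include degeneration. Co-inject reporter with the damaging dose, matching the reporter-only group's capsid, promoter, timing and total particles. Newly appearing spinal reporter implies nonspecific spread. This implicates vector only indirectly, so check those neurons for transgene RNA.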